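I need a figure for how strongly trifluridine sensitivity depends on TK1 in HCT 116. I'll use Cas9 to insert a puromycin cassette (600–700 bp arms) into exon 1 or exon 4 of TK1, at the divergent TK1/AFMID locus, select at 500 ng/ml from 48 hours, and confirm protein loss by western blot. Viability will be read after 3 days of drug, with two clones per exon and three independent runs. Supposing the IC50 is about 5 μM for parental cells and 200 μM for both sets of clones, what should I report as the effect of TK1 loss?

The IC50 ratio is 200/5, or 40. Because TK1 and AFMID are transcribed divergently from a shared region, a cassette could alter AFMID expression, especially from exon 1. For that to affect your figure, though, AFMID would have to influence trifluridine response substantially. It encodes kynurenine formamidase, a tryptophan catabolism enzyme with no evident role in handling this drug, whereas TK1 performs the first step in activating it. Insertions at different distances from the promoter also give the same IC50, which fits their shared loss of TK1 better than a position-dependent effect on the neighbour. Agreement among four clones likewise argues against clonal quirks or off-target cuts.

Calculate the ratio within each of the three runs, and give the geometric mean and confidence interval for each exon, alongside the blots.

Report that TK1 loss makes HCT 116 cells about 40-fold more resistant to trifluridine, raising the IC50 from about 5 μM to 200 μM in a 3-day viability assay, with the same result for exon 1 and exon 4 knock-outs.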